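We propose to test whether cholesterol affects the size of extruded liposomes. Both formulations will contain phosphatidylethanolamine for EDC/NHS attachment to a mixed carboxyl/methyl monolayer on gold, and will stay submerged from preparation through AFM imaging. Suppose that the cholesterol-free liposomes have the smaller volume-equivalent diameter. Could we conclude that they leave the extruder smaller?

Review. Collapse on drying is no concern, since the samples stay wet. However, you are comparing objects of unequal softness after sticking them down. Attachment can flatten, burst or sort delicate objects, so a difference in how they survive may pass for a difference in size.

Cholesterol generally stiffens fluid bilayers. I therefore suspect that your cholesterol-free liposomes would suffer more, and could look smaller even if the suspensions matched.

With exosomes, this gold surface roughly halves the volume-equivalent diameter, possibly through rupture or selective capture, which no volume calculation reverses. Poly-L-lysine/glutaraldehyde on mica captures more of them and keeps them taller, despite its positive charge. That evidence is thin and may not carry over to liposomes. Try both formulations on mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde, for 30 minutes each with PBS rinses. Size the same stocks by cryo-electron microscopy, and draw your conclusion from whichever surface agrees better.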